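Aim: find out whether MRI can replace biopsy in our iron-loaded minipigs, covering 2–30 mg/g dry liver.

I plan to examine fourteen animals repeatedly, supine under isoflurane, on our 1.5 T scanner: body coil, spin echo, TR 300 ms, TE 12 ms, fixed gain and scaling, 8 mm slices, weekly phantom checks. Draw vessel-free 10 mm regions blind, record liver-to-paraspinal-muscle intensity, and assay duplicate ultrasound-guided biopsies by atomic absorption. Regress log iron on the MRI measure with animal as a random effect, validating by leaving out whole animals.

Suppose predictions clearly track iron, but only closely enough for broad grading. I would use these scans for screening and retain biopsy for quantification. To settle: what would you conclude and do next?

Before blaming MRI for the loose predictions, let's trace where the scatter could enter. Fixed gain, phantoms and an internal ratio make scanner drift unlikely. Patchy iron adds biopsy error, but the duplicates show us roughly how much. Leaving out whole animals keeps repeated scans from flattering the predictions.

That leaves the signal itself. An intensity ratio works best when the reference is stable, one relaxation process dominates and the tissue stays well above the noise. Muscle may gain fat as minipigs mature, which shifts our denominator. Muscle also has a long T1 and recovers little in 300 ms, so we are dividing by a weak signal in which noise or a streak of bright fat counts for a lot. All of that passes into the predicted iron.

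What do we get in return? A reference cancels changes in scale between examinations, but we use the same scanner and body coil, fix the gain and scaling, and watch for drift with a phantom. There may be little left to cancel, so the ratio could add more scatter than it removes. Coil loading may still vary between animals, which means we should compare the two measures rather than assume the winner. That needs no new scans or biopsies, because the liver intensities are already in the images.

I would not settle for screening yet. I would refit log iron against mean liver signal alone, again with animal as a random effect and whole animals left out, and compare its percentage errors with the ratio's over 2–30 mg/g. Biopsy stays in the meantime. If the phantom is stable and liver signal alone predicts closely enough, we can use it for quantification, though only with this scanner, coil and settings.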